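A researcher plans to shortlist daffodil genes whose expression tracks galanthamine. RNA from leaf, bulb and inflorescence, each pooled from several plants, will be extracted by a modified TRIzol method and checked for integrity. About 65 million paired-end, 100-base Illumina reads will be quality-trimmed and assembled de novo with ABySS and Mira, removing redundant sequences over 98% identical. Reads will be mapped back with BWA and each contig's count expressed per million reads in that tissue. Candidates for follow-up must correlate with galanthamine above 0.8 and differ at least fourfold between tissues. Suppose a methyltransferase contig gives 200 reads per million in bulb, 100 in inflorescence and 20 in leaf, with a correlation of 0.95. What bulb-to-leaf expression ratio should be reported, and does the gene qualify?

Reads per million measure a contig's share of the sequenced RNA in each tissue. Because the same contig is compared throughout, its length cancels, and sequencing depth is already accounted for. With roughly tens of millions of reads per tissue, even the leaf value represents hundreds of reads, so counting noise is small.

A share can change without the gene itself changing. Leaves devote much of their mRNA to photosynthesis, which dilutes everything else, so an evenly expressed gene could appear enriched in bulb. To pull a tenfold difference below fourfold, however, this bias would have to exceed 2.5-fold. That requires leaf-specific transcripts to occupy over 60% of the leaf library with nothing comparable in bulb, which has abundant lectin and storage transcripts of its own. An unregulated gene might plausibly show a difference of up to roughly twofold, but hardly tenfold.

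The count also responds to any sequence similar enough to map, so close paralogues or alleles could contribute. Merging sequences over 98% identical mostly combines near-equivalent copies, while 100-base paired reads usually separate more distant relatives. Nothing here suggests enough tissue-specific mismapping to create the difference.

Finally, a gene unrelated to galanthamine could follow the same pattern. With only three tissues, a correlation of 0.95 or more arises by chance roughly one time in ten, and many bulb-enriched genes will pass. This limits what the correlation proves, but it is acceptable for a shortlist intended for follow-up.

The ratio to report is 200 divided by 20, or tenfold higher in bulb than in leaf, as relative transcript abundance. The gene qualifies, since tenfold exceeds the fourfold threshold and 0.95 exceeds 0.8. It should go forward as a candidate, with its role in galanthamine synthesis left to functional testing.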